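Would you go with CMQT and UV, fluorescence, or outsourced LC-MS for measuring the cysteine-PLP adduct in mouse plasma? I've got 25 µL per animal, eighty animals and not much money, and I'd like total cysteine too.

I'd use CMQT and UV, which gives both in one run. Leftover CMQT labels the adduct slowly after acidification, probably as its ring opens, so injecting early misses it.

Store plasma at −80 °C away from light. Mix 20 µL with 20 µL of 0.2 M phosphate (pH 7.4) and 2 µL of 0.25 M TCEP. After 15 minutes add 4 µL of 0.1 M CMQT, and five minutes later 4 µL of 3 M perchloric acid. Hold five hours at room temperature, spin and run within 48 hours, detecting at 355 nm. Treat calibrators identically.

Mouse levels are uncertain and you need at least 1 µM, so first try spare pooled plasma, both spiked and unspiked, reinjecting hourly to confirm the plateau. Include a PLP-only spike to reveal adduct made during preparation.

If levels are too low, keep 5 µL for cysteine and outsource LC-MS/MS. Fluorescence is cheaper if you can prove it distinguishes adduct from free PLP. Failing those, total PLP by semicarbazide fluorescence is established, though it won't tell you how much was bound.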